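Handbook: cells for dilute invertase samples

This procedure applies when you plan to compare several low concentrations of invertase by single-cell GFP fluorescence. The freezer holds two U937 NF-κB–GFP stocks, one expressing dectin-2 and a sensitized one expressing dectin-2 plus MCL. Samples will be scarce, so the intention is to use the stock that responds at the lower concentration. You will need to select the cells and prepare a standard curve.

1. Thaw the dectin-2 plus MCL stock. In U937 dectin-2 reporters responding to invertase, MCL improves both sensitivity and channel capacity, which is the information fluorescence can carry about dose. Selecting for sensitivity goes wrong when the boost comes from extra FcRγ, which brightens the cells but lifts their background and costs nearly half their capacity. This stock is sensitized with MCL, so it needs no further comparison.

2. Prepare nine or ten standards, including a blank, by serial dilution. Cover the range from no response to the plateau, so that you can see which part of the curve is usable.

3. Stimulate replicate wells of standards and samples together, using cells from one flask. Shared cells and timing keep culture differences from appearing as concentration differences.

4. Acquire live single cells at fixed cytometer settings. Use untreated wells of the MCL stock as the background, because they match the test wells in everything except ligand.

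5. Fit the standard curve and interpolate the samples on its rising portion. The plateau cannot resolve concentrations, so dilute and rerun any sample that lands there.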